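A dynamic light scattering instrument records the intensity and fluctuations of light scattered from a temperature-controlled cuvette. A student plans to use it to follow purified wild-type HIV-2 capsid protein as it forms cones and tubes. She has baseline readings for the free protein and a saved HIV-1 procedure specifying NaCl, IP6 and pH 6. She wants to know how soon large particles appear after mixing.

The right mixture follows from what generates the signal.

1. At equal mass concentration, large particles scatter far more than free subunits. An assembly signal therefore requires a solution in which the lattice can grow.
2. For HIV-2, growth depends on which anion is present, for unknown reasons. NaCl is expected to leave the trace flat up to 3 M, IP6 notwithstanding, while 1 M glutamate starts growth in seconds to minutes. Hence glutamate must replace chloride.
3. Spheres also scatter, and they predominate at the acidic pH that produces HIV-1 cones. Following HIV-2 cones and tubes therefore calls for pH 7.0.
4. Growth can begin on mixing, so protein must enter last.

Together, these give a cuvette at 37 °C containing 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0, 1 mM IP6 and 200 µM protein. Record immediately, and lower glutamate to about 0.7 M if the onset is too quick to resolve.

Scattering cannot establish order, so inspect the product by electron microscopy. The anion preference has not held in every laboratory, so test it with a second cuvette containing NaCl.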